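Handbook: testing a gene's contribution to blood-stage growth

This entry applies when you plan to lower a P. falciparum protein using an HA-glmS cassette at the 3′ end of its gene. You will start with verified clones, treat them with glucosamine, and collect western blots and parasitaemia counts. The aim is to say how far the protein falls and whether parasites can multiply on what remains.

Always express depletion relative to the untagged parent. Insertion alone can increase expression. In 3D7 trophozoites, tagged pfut runs at over twice its normal level, so cutting it to a third leaves around three quarters of what the parent makes. The frequency and size of shifts at other loci are not established, so measure your own.

1. Set up four conditions: parent and tagged clone, each with no glucosamine and with 5 mM. This separates the effects of the insert, the sugar and the knockdown.
2. Harvest after roughly 120 hours and verify that stages agree. Tagged parasites can cycle more slowly, and a stage difference can look like an expression difference.
3. Blot with an antibody to the native protein, normalised to tubulin. This choice matters most, because anti-HA cannot detect the parent's protein. If you lack such an antibody, use efficiency-corrected RT-qPCR within the coding region and state that RNA is standing in for protein.
4. Record B = untreated tagged / untreated parent, F = treated tagged / untreated tagged, and B × F. F describes how well the switch works, while B × F describes how much of the normal supply the parasite retains.
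5. Count all four conditions through three cycles. Changes in cycle length can be missing in the first and clear by the third. The treated parent shows whether glucosamine itself affects growth.
6. Choose the reference. A within-line comparison is valid when untreated clones equal the parent in expression and growth and the parent is unaffected by glucosamine. If they differ, interpret everything against the parent.

When B × F remains near one, healthy growth is no evidence that the gene is dispensable. Proceed to deeper knockdown or conditional deletion.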